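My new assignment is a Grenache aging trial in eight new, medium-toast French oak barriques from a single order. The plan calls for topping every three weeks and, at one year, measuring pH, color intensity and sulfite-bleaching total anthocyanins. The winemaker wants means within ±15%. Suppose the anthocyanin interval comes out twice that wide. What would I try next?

Before changing anything in the cellar, I should consider how the number is made. It is a difference between two quantities that draw closer with time. The closer any such pair gets, the more a slight shift in one changes their difference in percentage terms.

My pair is total pigment color and scaled sulfite-resistant color, brought together by polymerization. They would probably make fairly similar wines look very unlike. I could waste a vintage changing coopers, or decide wrongly that anthocyanins can't be measured usefully.

In fact, ±30% would be unremarkable. This assay's coefficient of variation among matched year-old barrels can be 30–50%, when color intensity varies by just 3%. At 37%, eight barrels give about ±31%, and the winemaker's target requires about 26.

My next move would be to test the same eight samples by HPLC or the pH-differential assay, so I'll draw enough wine for that. Both can come in at 3–10% in other wines, but the cause of the gap is unknown and the evidence limited, so I'd treat this as a pilot. At 10%, five barrels would do, and my eight would be ample. Only if the spread stayed high would I ask the winemaker to choose among more barrels, a wider interval, or color intensity as the main outcome.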